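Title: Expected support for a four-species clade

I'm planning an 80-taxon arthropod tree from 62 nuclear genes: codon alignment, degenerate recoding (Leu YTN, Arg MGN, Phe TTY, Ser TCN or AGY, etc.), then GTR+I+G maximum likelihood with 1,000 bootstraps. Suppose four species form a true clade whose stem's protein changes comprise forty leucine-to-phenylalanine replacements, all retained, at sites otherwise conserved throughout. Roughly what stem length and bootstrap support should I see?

The leucine code YTN includes TTT and TTC, which are exactly the phenylalanine codons represented by TTY. Likelihood programs treat an ambiguity code as "any of these bases", so your recoded leucines are fully compatible with phenylalanine.

Consider the three positions. At the first, 76 taxa have Y and your four have T, so T fits everyone. At the second, all have T. At the third, 76 have N and four have Y, so C or T fits everyone. Each column can be explained without a single substitution, and GTR+I+G will treat it as essentially invariant.

On a typical branch, with many kinds of replacement, this overlap costs only a little signal. Here it hides all forty replacements, and the recoding also removes nearly all the synonymous changes that might otherwise have marked the stem.

You should therefore expect a stem length of effectively zero, or the program's minimum, if the clade appears at all. Bootstrap support should be low, probably well below 50%, with the exact value reflecting noise and how the search resolves ties. More replicates will not help.

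To recover the signal, analyse the translated amino acids or apply a codon model to the original alignment. The forty unreversed changes should then give support near 100%, and in the protein tree a stem of roughly forty divided by the number of aligned residues.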